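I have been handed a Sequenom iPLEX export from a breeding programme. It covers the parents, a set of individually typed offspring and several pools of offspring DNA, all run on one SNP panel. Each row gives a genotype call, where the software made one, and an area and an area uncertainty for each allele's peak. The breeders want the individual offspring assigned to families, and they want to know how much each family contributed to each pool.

I need a continuous measure of allele balance, but raw areas will blur it. An absent allele often gets a small area, probably baseline noise, which drags homozygotes toward the middle. Subtracting each peak's uncertainty can remove much of that scatter while hardly moving heterozygotes.

So for individuals and pools alike, I start with x = area_A − uncertainty_A and y = area_B − uncertainty_B. Assays with x + y below about 3 become missing. I will tune that cutoff on uncalled assays, keeping those with adequate signal. Then I zero any remaining negatives and calculate p = atan2(y, x)/(π/2) in radians.

All called individuals go into each SNP's mean and standard deviation of p for AA, AB and BB. The evidence for subtraction is thin and does not extend to final accuracy, so I will plot sqrt(x² + y²) against p with and without it to see whether my clusters tighten.

The pools need all three means. A BB cluster can sit near 0.75, and correcting heterozygote imbalance alone would leave a pure BB pool looking mixed. I will interpolate linearly through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), clamping beyond the ends.

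Contributions then come from nonnegative least squares of pool frequencies on each family's parental mean frequencies, rescaled to sum to one. Each SNP's weight is the squared Welch t-statistic between the clusters bracketing the pool's p. I will check frequencies against individually typed pool members, especially for rare alleles, whose weak peaks subtraction could erase.

For parentage, I evaluate the three normal densities at each individual's p and normalise them into genotype probabilities. I will rerun with 1% genotype error, because tight clusters let one conflicting SNP overturn an assignment. Neither model is known to be better, but I should allow for error if heterozygotes sometimes lose a peak.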